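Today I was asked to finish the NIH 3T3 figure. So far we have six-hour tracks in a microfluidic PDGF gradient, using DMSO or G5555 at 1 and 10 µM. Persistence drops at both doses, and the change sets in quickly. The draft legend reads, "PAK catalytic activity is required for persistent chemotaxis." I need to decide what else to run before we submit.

The low dose and fast onset are tempting reassurance, but an on-target gain of function would show both. Drug-bound PAK is thought to pile up as a scaffold in fibroblasts, driving PI3K signalling that masks the gradient. Another kinase inhibitor could simply repeat that.

Not every lab sees this, and AKT phosphorylation goes down in some cancer cells. I will therefore start by blotting phospho-AKT and total AKT, measuring spread area and scoring cortactin rings in at least 100 cells per replicate, with and without G5555.

Next I need eight conditions: DMSO, G5555, 10 µM LY294002 and both drugs, each with and without the gradient. Drugs go on an hour early. Using equal-duration tracks, I will calculate net displacement over path length, then subtract each no-gradient value from its gradient value.

PDGF responses can need PI3K, so ours must survive LY294002 alone for this to be readable. I must also verify that co-treatment removes the excess signalling and keeps PAK autophosphorylation down.

If G5555 stops mattering in LY294002, the legend goes. Partial recovery implicates PI3K in part. An undiminished defect would justify "supports a requirement".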